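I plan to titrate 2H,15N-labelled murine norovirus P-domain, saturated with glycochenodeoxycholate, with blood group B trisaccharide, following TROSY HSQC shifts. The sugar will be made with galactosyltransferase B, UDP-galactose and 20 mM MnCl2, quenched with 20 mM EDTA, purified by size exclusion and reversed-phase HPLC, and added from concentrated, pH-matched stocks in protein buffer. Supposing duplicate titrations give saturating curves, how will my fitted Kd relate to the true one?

Your fit assumes that sugar is the only active ingredient in the stock, so it is worth following the manganese. EDTA at 20 mM only just matches the MnCl2, and it removes nothing: it leaves Mn-EDTA, plus a little free metal or chelator. At roughly 350 Da, the complex is close to the roughly 490 Da trisaccharide, so size exclusion may separate them poorly. Reversed phase helps if the sugar has a hydrophobic aglycone, but otherwise both elute early. Concentrating the sugar then concentrates whatever came with it, and pH matching corrects none of this.

A little could matter. Just 1 mol% carryover gives 100 µM contaminant at 10 mM sugar. Murine norovirus P-domain binds divalent cations, including with bile acid present, so available manganese could give site-specific, saturable shifts, probably with paramagnetic broadening. Intact Mn-EDTA would mainly broaden signals, while free EDTA could strip any bound metal. Each rises in step with the sugar and would reproduce in duplicates. Meanwhile, blood group binding is established for human noroviruses and cannot be assumed for this protein.

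Your fitted Kd may therefore bear no relation to the sugar's. I would suspect a contaminant curve, giving an apparent Kd far too tight for a sugar that binds very weakly or not at all. Look for selectively fading peaks, measure manganese by ICP-MS, and titrate a mock synthesis lacking acceptor, collected in the same fractions. Report a Kd only if the curve survives further ion-exchange cleanup or reproduces with chemically synthesised trisaccharide.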